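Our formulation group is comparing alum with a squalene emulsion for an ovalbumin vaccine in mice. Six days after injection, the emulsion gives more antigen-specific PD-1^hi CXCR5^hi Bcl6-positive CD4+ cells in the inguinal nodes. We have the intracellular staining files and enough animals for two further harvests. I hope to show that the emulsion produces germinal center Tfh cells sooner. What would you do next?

Find out what stage those cells have reached. In influenza-draining nodes, this gate fills before germinal centers (GCs) appear, and its Bcl6 initially matches that of intermediate PD-1+ CXCR5+ cells. It becomes much higher as GCs mature. Your emulsion could therefore be expanding early cells without advancing maturation. Evidence across laboratories is mixed, and protein vaccines may follow another schedule, so test this for each adjuvant.

1. Repeat day 6 and add a harvest near your expected GC peak. Include GC B cell counts and sections stained for GL7+ IgD-negative areas.
2. Apply common CXCR5-negative, intermediate and high gates to antigen-specific CD44^hi CD4+ cells.
3. Extract Bcl6 mean fluorescence intensity, since percent positive obscures the stages. Subtract the naive value from both the high and intermediate values, then divide the first by the second. Retain the raw intensities, because adjuvants might alter the denominator.
4. Read a ratio near 1 without GCs as an early response.

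Claim earlier GC-Tfh formation only if the emulsion yields both GCs and clearly above-intermediate Bcl6 while alum does not yet do so.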